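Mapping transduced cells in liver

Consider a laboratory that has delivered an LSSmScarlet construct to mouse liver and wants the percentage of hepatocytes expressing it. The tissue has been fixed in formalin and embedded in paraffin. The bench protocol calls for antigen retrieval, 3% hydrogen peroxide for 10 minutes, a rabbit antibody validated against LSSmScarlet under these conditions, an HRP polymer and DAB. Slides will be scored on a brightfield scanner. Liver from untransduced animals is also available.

The reporter in this experiment is read solely through an antibody. That matters because peroxide, even at 0.3% for 15 minutes, can extinguish large Stokes shift red proteins, and the block must be avoided when their own fluorescence is to be measured afterwards. A brightfield scanner records the DAB deposit, which depends on an intact epitope. Since the antibody has been validated under these conditions, the standard protocol is appropriate. The block is also useful, because endogenous activity in liver and residual blood can produce misleading brown deposits.

1. Dewax the sections and rehydrate them through graded alcohols to water.
2. Perform the antigen retrieval used when the antibody was validated, and let the slides cool if they were heated.
3. Apply 3% hydrogen peroxide for 10 minutes, then wash three times for 5 minutes in buffer.
4. Block nonspecific binding with normal serum, and incubate with the primary at its validated dilution and time.
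5. Wash, apply the anti-rabbit HRP polymer as the supplier directs, and wash again.
6. Develop all slides in DAB for the same time, and stop the reaction in water.
7. Counterstain with haematoxylin, dehydrate, clear and mount.

Include three controls in the run. A known positive section confirms that detection worked, untransduced liver reveals nonspecific antibody binding, and a section without primary shows background from the tissue and detection reagents.

Set the scoring threshold using the untransduced tissue, and hold it constant. Sample fields systematically across each section so that both portal and central regions are represented. For each animal, divide the number of DAB-positive hepatocytes by the total number of hepatocytes examined, and multiply by 100. This percentage needs no adjustment for lost fluorescence.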